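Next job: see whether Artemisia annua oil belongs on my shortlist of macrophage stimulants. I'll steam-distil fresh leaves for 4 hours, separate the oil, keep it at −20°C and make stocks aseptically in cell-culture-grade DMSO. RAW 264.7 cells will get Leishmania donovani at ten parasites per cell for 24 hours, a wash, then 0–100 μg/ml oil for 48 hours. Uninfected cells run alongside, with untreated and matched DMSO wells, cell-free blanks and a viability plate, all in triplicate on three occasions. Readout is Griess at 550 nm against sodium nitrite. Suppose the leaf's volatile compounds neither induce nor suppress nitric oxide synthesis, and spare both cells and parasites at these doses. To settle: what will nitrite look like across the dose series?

A RAW 264.7 cell in this experiment first spends 24 hours engulfing parasites. Leishmania donovani enters quietly and tends to dampen activating signals, so without interferon-γ or a strong microbial stimulus the cell makes little inducible nitric oxide synthase. The wash briefly disturbs it and removes any nitrite already released. It then spends 48 hours with oil that, by assumption, neither harms it nor alters synthesis, and with DMSO that is accounted for by matched wells. It reaches the reading alive and largely unactivated.

Endotoxin arriving with the oil could change that. These cells respond to roughly nanogram-per-millilitre amounts, so about ten parts per million in the oil could raise nitrite at the top dose and mimic stimulation. Leaves certainly carry bacteria, but lipopolysaccharide is large and non-volatile and stays in the still pot. Any traces carried in spray would favour the water over the separated oil. Frozen storage and aseptic stocks in culture-grade DMSO offer little opportunity to add more. Endotoxin in serum or medium would reach every well equally, shifting the baseline without creating a dose trend.

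At the reading, oil colour or turbidity could add absorbance, but this should be slight at 100 μg/ml and the cell-free blanks cover it.

Nitrite should therefore be low and flat from 0 to 100 μg/ml, matching the untreated and DMSO wells, at roughly a few micromolar or less and possibly near the detection limit. Infected and uninfected cells may differ slightly in baseline, but neither should show a dose response. The oil would not earn a place on the shortlist on this readout.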